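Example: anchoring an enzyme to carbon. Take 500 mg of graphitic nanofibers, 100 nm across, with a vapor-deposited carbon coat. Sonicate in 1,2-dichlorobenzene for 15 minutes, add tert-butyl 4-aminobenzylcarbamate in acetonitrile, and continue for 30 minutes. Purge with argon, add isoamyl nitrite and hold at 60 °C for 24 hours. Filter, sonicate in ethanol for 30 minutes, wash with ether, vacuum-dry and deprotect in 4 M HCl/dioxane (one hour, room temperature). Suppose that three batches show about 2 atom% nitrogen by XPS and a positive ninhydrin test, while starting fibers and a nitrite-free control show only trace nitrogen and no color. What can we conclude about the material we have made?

Isoamyl nitrite converts the aniline group into a diazonium species, whose aryl radical bonds to carbon, and acid then exposes the benzylamine. The nitrite-free control shows that adsorbed starting amine and trapped acetonitrile cannot explain the nitrogen.

That control cannot account for azo compounds or oligomers formed only with nitrite. To overturn the interpretation, however, these would have to supply most of a roughly monolayer-scale signal after exposure to warm dichlorobenzene, ethanol sonication, ether and acidic dioxane. Some may persist, but covalent grafting is much likelier, especially on a vapor-deposited coat with reactive defects. Azo linkages and remaining Boc groups also mean that some nitrogen may not be free amine.

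Structural damage is another possibility. Sonication may shorten the fibers, but 60 °C and brief, non-oxidizing acid treatment are far too mild to disrupt the interior of a 100 nm graphitic fiber. Shortening would not explain nitrite-dependent amines either.

The evidence therefore supports reproducible grafting of aminomethylphenyl groups onto the fibers' outer carbon surface, giving about 2 atom% nitrogen within the XPS sampling depth and chemically accessible primary amines. After neutralization of the hydrochloride, the material is suitable for proceeding to enzyme coupling.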